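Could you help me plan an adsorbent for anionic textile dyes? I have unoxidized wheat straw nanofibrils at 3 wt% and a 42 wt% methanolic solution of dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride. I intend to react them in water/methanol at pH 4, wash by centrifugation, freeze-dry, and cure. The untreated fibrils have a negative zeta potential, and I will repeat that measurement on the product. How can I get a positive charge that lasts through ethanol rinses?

The zeta potential of washed fibrils reflects only the silane that survived washing. At pH 4 that can be essentially none, even with a large excess, probably because condensation is too slow to fix it before your centrifuge step. Your most important change is therefore to react at pH 8.

1. Mix 33 g of your suspension with 133 mL methanol for half an hour.
2. Dilute 83 mL of silane solution with 333 mL water, bring it to pH 8 with dilute sodium hydroxide, and stir for two hours.
3. Combine them, confirm the pH, and stir for 24 hours at room temperature.
4. Wash with water, freeze-dry, and cure at 110–150 °C for one to three hours, beginning at the mild end.
5. Rinse with ethanol and check for charge reversal against untreated fibrils.

Expect some aggregates and poor redispersion, which could limit dye access, so examine the product by electron microscopy. The evidence covers only one fibril type, so confirm retention on one straw batch before scaling up.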